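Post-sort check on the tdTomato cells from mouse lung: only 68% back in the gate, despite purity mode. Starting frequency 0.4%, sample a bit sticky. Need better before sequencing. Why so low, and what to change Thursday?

My best bet is that negative cells are riding along with positives in clumps, then separating after the sort. Purity mode cannot reject a passenger it sees as part of one event.

Look at where the other 32% fall in your reanalysis. Intact, fully negative cells suggest passengers or sorter error. Low-scatter or DAPI-positive events suggest debris and death. Cells just under the gate are probably real positives, so purity may be better than it looks.

For Thursday, I would make these changes:

- Treat with DNase I at 100 µg/ml in buffer containing magnesium and calcium, then wash into PBS with 2% FBS and 2 mM EDTA. EDTA inhibits DNase, so keep that order.
- Lyse red cells, dilute to about 5 million cells per ml, and filter at 35 to 40 microns just before loading.
- Gate live singlets on both forward and side scatter, and plot tdTomato against a green channel to exclude autofluorescent macrophages.
- Have the drop delay checked, and run a 100 micron nozzle at under about 5,000 events per second.
- Flush until a buffer tube runs clean before reanalysis, since carryover mimics poor purity.

Test a small collection first. If it is still below 90%, sort in yield mode and re-sort in purity mode, allowing for losing up to half the cells.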